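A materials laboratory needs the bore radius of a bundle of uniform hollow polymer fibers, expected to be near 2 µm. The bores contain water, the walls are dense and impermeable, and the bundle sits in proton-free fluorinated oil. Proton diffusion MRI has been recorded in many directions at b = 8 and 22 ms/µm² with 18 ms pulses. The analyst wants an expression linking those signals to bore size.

Begin by asking which water contributes. In white matter, glia can add signal and inflate a cylinder radius, so estimates from the spherical mean and spherical variance need checking against each other. Here the oil is invisible and all mobile water lies inside the bores. A single compartment holds by construction, and the ordinary directional average suffices.

Water moves freely along each bore. At high b, signal survives mainly for gradients nearly perpendicular to it, within an angular band that narrows as 1/√b. Averaging over directions therefore contributes a factor of 1/√b.

Across the bore, restricted motion attenuates the signal by exp(−κr⁴), where κ = 7γ²G²δ/(48D₀). The symbols denote gyromagnetic ratio γ, gradient amplitude G, pulse duration δ and free diffusivity D₀. This requires δ ≫ r²/D₀, which is about 2 ms at room temperature and comfortably below 18 ms.

Thus y = √b·mean = A·exp(−κr⁴). Dividing one shell by the other eliminates A, leaving r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Correct for the noise floor, take the fourth root, and report it as the bore radius.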